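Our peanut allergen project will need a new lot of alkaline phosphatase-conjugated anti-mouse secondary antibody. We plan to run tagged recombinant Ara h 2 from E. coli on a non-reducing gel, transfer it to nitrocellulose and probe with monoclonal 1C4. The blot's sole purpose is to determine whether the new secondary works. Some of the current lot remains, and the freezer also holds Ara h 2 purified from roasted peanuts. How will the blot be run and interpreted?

Non-reducing 1C4 blots mislead when a recombinant band is used to interpret a blank lane of natural Ara h 2 purified from roasted peanuts. That material needs reduction to be detected by 1C4, whereas the recombinant is detected either way. This blot, however, asks only whether a reagent works, which is exactly what a recombinant control can show. We will therefore use the usual non-reducing procedure, and the natural stock will stay in the freezer.

1. We will prepare one batch of recombinant in SDS sample buffer without reductant and heat it at 95 °C for 10 minutes. A single batch keeps preparation the same across lanes.
2. We will load 2 µg into each of two lanes on one gel, each beside a prestained marker.
3. After electrophoresis, we will transfer to nitrocellulose, confirm that the markers transferred evenly, and block the membrane.
4. We will probe the whole membrane with 1C4 at 1:1,000 and wash it, so that both lanes receive the same primary incubation.
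5. We will cut the membrane in two. One half will receive the current secondary and the other the new lot, in separate trays, at our usual dilution and for equal times.
6. We will wash both halves, develop them with the same colorimetric alkaline phosphatase substrate, stop them together and photograph them side by side.

The readout will be the band at the size expected for the tagged construct. If neither half shows it, the run says nothing about the new lot, and we will check the shared reagents and repeat. If only the current lot shows it, we will hold back the new lot and recheck its dilution. If both show a clear band with similar background, we will accept the new secondary and put it into service.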